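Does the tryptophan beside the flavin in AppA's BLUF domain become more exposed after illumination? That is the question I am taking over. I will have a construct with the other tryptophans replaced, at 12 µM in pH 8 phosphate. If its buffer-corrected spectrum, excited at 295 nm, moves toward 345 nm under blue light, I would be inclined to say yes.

That reading would be premature, because this domain has considerable 345 nm fluorescence even with its last tryptophan gone. My residue could simply dim and let that band dominate, and buffer would never show it. I need the tryptophan-free protein at the same concentration, pH and settings. If it contributes appreciably after repurification, I will incorporate 7-azatryptophan and use 310 nm excitation with 380 nm detection, confirming that my labelled protein works and my unlabelled protein stays dark. I will order the tryptophan-free construct today.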